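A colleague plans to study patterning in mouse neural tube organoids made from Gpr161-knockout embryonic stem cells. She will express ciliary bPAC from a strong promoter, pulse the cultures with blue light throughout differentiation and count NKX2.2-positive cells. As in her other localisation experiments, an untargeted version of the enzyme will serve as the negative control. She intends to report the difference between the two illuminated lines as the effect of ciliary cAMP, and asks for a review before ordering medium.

Add the knockout parent without bPAC, and illuminate it beside the untargeted line at the planned dose for the whole differentiation. Count the NKX2.2-positive fraction in both. If the untargeted line is lower, it cannot serve as an inert control.

The concern comes from human forebrain organoids lacking GPR161. There, strongly expressed bPAC under prolonged illumination reduces ventral progenitors from the cytosol as well as from cilia. Whether mouse neural tube tissue behaves the same way is not established, but she should not assume that the untargeted enzyme does nothing. If both constructs act, her proposed difference could be close to zero despite a real ciliary effect.

She should also grow each bPAC line in darkness and calculate its light response against those cultures. A rescue in the ciliary line would then show that ciliary activation is sufficient, which is a narrower claim than saying that the cAMP must come from cilia.

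I recommend ordering enough medium for the added groups and handling the untargeted line as a treatment until her own conditions demonstrate compartment specificity.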